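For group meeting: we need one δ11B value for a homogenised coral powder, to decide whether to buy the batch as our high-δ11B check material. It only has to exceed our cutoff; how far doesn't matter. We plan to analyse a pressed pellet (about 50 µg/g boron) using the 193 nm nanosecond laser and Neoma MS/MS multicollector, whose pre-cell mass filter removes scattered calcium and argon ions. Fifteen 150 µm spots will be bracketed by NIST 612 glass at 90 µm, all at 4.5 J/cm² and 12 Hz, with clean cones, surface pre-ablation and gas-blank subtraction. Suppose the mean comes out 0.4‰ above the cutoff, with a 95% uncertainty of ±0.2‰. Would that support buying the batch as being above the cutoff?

What we actually measure is the coral's boron isotope ratio relative to the glass, after both have been fractionated by ablation, the plasma and the interface. That instrumental bias is many times our 0.4‰ margin, and bracketing cancels it only if it's the same for both. So could a coral just below the cutoff read just above it?

Scattered calcium and argon ions would be the obvious suspect, but the pre-cell filter removes those. Pre-ablation deals with surface contamination, and clean cones and gas blanks address background. Fifteen spots on homogenised powder should capture the random scatter, though an offset shared by every spot wouldn't show up there.

Now look at what reaches the plasma. A 150 µm spot has about 2.8 times the area of a 90 µm spot, and pressed carbonate ablates differently from glass even at identical fluence and repetition rate. We're probably delivering considerably more material, of a different composition, during the coral measurements. That loading can change plasma conditions and hence boron's mass bias. The filter sits downstream and can't undo it, while the gas blank has no ablation load to reveal it.

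Does it help that we only need a yes or no? It would with a margin of several per mil, but an upward bias of just over 0.2‰ would put the cutoff inside our interval. A shift of a few tenths is plausible here, and we haven't established its size or sign.

So that result alone wouldn't support buying. Let's run a carbonate pellet with a well-established solution δ11B and similar boron content in the same session, pressed and ablated just like the coral. We buy only if the coral still clears the cutoff after correcting for that pellet's offset and including the correction's uncertainty.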